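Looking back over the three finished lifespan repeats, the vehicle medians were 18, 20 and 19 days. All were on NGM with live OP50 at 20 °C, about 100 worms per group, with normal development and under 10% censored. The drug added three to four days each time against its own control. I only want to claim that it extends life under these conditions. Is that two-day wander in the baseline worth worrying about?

No. Control medians of 18, 20 and 19 days are good agreement for worms on live OP50 at 20 °C. Small differences in lawns, plates and incubator temperature readily shift a median by that much, and if you score every other day, two days is just one scoring interval. Normal development and low censoring give you no reason to go looking for a fault.

What matters is that the drug beat its own concurrent control all three times, by a similar amount. Three to four days is roughly a 15 to 20 percent extension, and seeing it hold as the baseline moves is reassuring. You don't need another repeat for the claim you want to make.

I'd analyse each repeat with its own Kaplan-Meier curves and log-rank test. For an overall result, use a log-rank test stratified by repeat, or a similarly stratified Cox model if you want a hazard ratio and confidence interval. Either keeps treated worms compared with their own controls, which simple pooling doesn't. Show one representative experiment, with the other two in the supplement, and list the deaths, censored animals, medians, percentage change and p value for each. In the methods, state what counts as day zero, your censoring rules, the vehicle concentration and whether you used FUdR.

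Then write it up along these lines: "The drug extended median lifespan by three to four days relative to concurrent vehicle controls in each of three independent experiments on NGM with live OP50 at 20 °C."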